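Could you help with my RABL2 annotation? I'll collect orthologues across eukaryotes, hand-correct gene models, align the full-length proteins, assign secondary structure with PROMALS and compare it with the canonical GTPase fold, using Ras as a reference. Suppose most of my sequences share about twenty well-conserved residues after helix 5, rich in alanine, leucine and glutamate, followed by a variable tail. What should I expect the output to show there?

I'll think through what each step does to this stretch. Collecting orthologues and correcting gene models could introduce a false C-terminus, but a mistranslated intron wouldn't give the same twenty residues across diverse eukaryotes. Aligning full-length proteins keeps the segment in, and although the variable tail will attract gaps, a conserved block next to the GTPase domain should stay in register.

Next I wonder whether the program itself could create a helix. PROMALS uses PSIPRED predictions from sequence profiles and feeds them into the alignment, so agreement across its rows isn't independent confirmation. But for program choice to change the answer, the sequence signal would need to be marginal. Alanine, leucine and glutamate are among the strongest helix formers, and twenty conserved residues allow five or six turns. I'd expect other predictors to move the ends by a few residues and still call a helix.

Then there is the reference. Ras finishes its G domain with helix 5 and continues into a flexible, lipidated hypervariable tail, so it offers no equivalent conserved element. That shouldn't erase a prediction made from the RABL2 profiles, although it makes the alignment to Ras uninformative there. What is less certain is whether a break will appear after helix 5, which depends on the linking residues, particularly any glycine or proline.

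I'd expect the canonical six strands and five helices, followed by a run of helix calls, shown as h in the consensus line, across most of your conserved twenty residues. The variable tail should be gappy and mostly unassigned or coil. I'd annotate the segment as a predicted C-terminal helix additional to the Ras fold, or as an extension of helix 5 if the calls run on without a break, with approximate boundaries.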